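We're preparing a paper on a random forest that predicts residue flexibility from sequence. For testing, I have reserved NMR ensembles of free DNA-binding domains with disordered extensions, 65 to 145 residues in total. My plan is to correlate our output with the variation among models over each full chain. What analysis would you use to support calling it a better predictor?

Make your forest beat a rule that gives PSIPRED helix a score of 1, strand 2 and coil 3. That matters more than anything else in the analysis. IUPred, DISOPRED3 and PROFbval all fall short of significantly outranking it, so your planned correlation could look respectable without representing progress.

First superpose each ensemble afresh in every sliding 10-residue window, and average the RMSDs for each residue. Next compute two Spearman correlations per protein against this profile, one for the forest and one for the rule. Lead your results with the median paired difference, its confidence interval and a Wilcoxon signed-rank test.

Include controls for predicted disorder and distance to the nearer terminus. I recommend the rule without head-to-head evidence against them.

Don't be discouraged by a median just below 0.5, where DynaMine sits while still beating the rule. About 0.7 is a sensible upper reference.

If your lead is clear, describe it as better ranking of ensemble spread. Otherwise drop the word "better", and enlarge the test set if the interval is wide.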